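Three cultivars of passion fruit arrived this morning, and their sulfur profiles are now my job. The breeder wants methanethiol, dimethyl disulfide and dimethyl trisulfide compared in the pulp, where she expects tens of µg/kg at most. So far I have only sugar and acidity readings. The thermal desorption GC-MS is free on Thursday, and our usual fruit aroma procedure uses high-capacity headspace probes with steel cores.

Our usual probes could leave me with no methanethiol and misleadingly large polysulfide peaks, and choosing a carbon coating is no guarantee. I will instead hang a thin-film SPME device beside one glass-jacketed PDMS stir bar, gaining both surface and capacity. They will share the still headspace over the pulp for 150 minutes at 40 °C before being desorbed together.

Because reports from other groups are inconsistent, my first vials will compare plain pulp with pulp given just methanethiol at 10 µg/kg. I need the thiol to rise while disulfide and trisulfide hold steady.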